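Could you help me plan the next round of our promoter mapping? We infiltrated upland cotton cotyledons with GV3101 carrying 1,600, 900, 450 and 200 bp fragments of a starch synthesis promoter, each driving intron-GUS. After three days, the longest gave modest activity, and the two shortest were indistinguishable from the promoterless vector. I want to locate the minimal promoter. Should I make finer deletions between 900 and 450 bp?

Before cloning anything, move all four constructs and the promoterless vector into LBA4404 and repeat. In cotton cotyledons, expect roughly tenfold more signal than with GV3101 and fourfold more than with EHA105, so your short fragments may prove active. The evidence for those ratios is limited, so check the gain with your longest fragment.

The price is more wound-responsive transcription, which Silwet L-77 also causes. If activity falls where a deletion removes defense motifs, confirm that comparison using EHA105 with 0.01% Tween 20, since you could be mapping a response to infection.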